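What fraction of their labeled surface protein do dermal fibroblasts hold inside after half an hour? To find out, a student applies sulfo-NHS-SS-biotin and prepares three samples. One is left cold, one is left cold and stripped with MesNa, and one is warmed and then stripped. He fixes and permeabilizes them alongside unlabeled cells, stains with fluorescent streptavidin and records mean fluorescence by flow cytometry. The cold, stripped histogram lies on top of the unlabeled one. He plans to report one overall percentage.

**1. Which subtraction gives him the answer?**

He should subtract the cold, stripped mean from the warmed, stripped mean, then divide by the total label. To do so, he gates single cells in the same way in all four samples and confirms that they were acquired at the same settings, within the detector's range. Call the warmed, stripped mean W, the cold, stripped mean C, the unstripped mean T and the unlabeled mean U. Uptake is f = (W − C) / (T − U). He multiplies by 100, repeats with independent cultures and reports the average and spread.

**2. When can this labeling scheme exaggerate uptake, and does it here?**

It exaggerates uptake when biotin survives reduction on the outside of cells and is counted as internal. The surviving fraction is r = (C − U) / (T − U), and its share of the uncorrected signal is r(1 − f) / [f + r(1 − f)]. This matters especially in mass spectrometry, where surface proteins may be named as cargo. Such work can call for masking intact cells with free streptavidin, washing thoroughly before lysis and subtracting a matched control from each peptide.

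Here C matches U, so there is no detectable residual. Moreover, a bulk fluorescence measurement needs only the ordinary subtraction. He should go ahead without adding a block.

**3. What may he conclude from the percentage?**

He may conclude that this fraction of the starting label was inside the fibroblasts at 30 minutes. It does not identify individual proteins, and it omits label lost through recycling or degradation. Laboratories obtain differing residuals and uptake values, so he should keep the cold, stripped sample in later runs to check that his strip remains as effective.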